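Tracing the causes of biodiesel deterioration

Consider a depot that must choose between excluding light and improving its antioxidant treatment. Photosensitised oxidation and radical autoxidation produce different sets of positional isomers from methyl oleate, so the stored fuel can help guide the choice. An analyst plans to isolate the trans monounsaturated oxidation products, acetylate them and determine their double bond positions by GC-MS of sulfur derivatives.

The diagnosis depends on locating oxygen independently. Singlet oxygen gives the 9-oxygenated 10-ene and the 10-oxygenated 8-ene. Autoxidation also gives 9-enes oxygenated at carbon 8 or 11. Both routes thus produce allylic units at carbons 8 to 10 and 9 to 11.

Dimethyl disulfide may reveal no more than those units. With some trans allylic acetates, four days of reaction gives somewhat over half as two isomeric mono(methylthio) thioethers and roughly a quarter as tris products, while the familiar bis adduct is undetectable. Treating the thioethers as records of the original bond could suggest the wrong route. The following is one serviceable procedure.

1. Divide the material into portions of 1.4 mg and 3.0 mg.
2. Leave the smaller overnight with 0.2 mL each of acetic anhydride and pyridine, which acetylates alcohols and converts hydroperoxides to enones. Dry it, and reduce for 5 minutes with 5 mg NaBH4 and 18.6 mg CeCl3·7H2O in 0.125 mL methanol containing two drops of chloroform. Quench with aqueous ammonium chloride, dry and extract into chloroform.
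3. Add 0.1 mL dimethyl disulfide and 0.025 mL ethereal iodine (60 mg/mL) to the dried extract. After four days at room temperature, quench with 5% sodium thiosulfate and extract into hexane.
4. Hydrogenate the larger portion in ethanol over Adams' catalyst for 10 hours at room temperature.
5. Hydrolyse both in acetonitrile/HCl. The larger takes 0.45 mL acetonitrile and 0.05 mL 5 N HCl for 4 hours at 75 °C. Acetylate, methylate and analyse by GC-MS.

Take the allylic units from the thioethers and the oxygen positions from the hydrogenated keto and acetoxy chains. Each double bond joins the two carbons of its unit that lacked oxygen. If oxygen is essentially confined to carbons 9 and 10, the depot should exclude light first. If carbons 8 and 11 are also well represented, it should give priority to antioxidant protection.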